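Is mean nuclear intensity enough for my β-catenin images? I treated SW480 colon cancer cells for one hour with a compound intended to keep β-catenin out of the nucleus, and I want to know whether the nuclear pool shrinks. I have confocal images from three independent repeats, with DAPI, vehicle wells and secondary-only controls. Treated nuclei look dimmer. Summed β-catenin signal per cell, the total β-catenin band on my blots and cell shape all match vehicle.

Nuclear staining changes either because the cell's overall supply of a protein changes or because the existing supply moves. The first route is the one that causes confusion. For instance, TGFβ can load fibroblasts with β-catenin, nuclear and dephosphorylated forms included, without activating Wnt target genes. A per-cell nuclear:cytoplasmic ratio is then needed to look for enrichment. Not every lab sees that behaviour, so anyone using TGFβ should check against AXIN2.

Your images and blots both show a constant total, which rules out a cell-wide loss as the reason for the dimming. Mean nuclear intensity will answer your question.

Make nuclear masks from DAPI, measure β-catenin inside them, and subtract the nuclear background of your secondary-only cells. Reduce each condition to one summary per repeat, then compare compound with vehicle as three pairs. Include the unchanged totals in the figure.

If the drop is consistent, you can say that the compound reduces nuclear β-catenin. Whether transcription subsequently falls is a separate question, which a TOP/FOP reporter would address.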